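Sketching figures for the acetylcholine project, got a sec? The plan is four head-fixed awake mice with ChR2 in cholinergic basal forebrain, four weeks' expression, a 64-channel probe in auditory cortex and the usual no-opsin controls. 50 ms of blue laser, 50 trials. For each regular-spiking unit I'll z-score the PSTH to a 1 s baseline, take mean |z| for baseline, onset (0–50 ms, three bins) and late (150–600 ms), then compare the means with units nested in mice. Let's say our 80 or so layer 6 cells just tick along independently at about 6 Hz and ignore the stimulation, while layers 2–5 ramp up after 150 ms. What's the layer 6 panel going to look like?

Three bins in 50 ms makes each about 16.7 ms, so at 6 Hz over 50 trials you'll collect about five spikes per bin, with a Poisson SD of about 2.2. That's close enough to Gaussian for the mean |z| of pure noise to be about 0.8. Taking absolute values puts that floor under every window, including baseline.

The short onset window might seem liable to manufacture a response, since it has three bins against 60 for baseline and 27 for late. But you take the absolute value per bin and then average, so the number of bins changes the scatter without changing the expected value. Onset values will have an SD of roughly 0.35 across cells, giving a standard error near 0.04 for 80 independent cells. A few cells will reach 1.5 by chance, but the group mean won't be lifted. You would only get that inflation by averaging z first and then taking its magnitude.

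There's also a small asymmetry because baseline is scored against its own mean and SD, while the other windows inherit the errors in those estimates. With 60 baseline bins, that raises onset and late by only about 0.02. This is comparable to the late window's standard error and much too small to resemble a real ramp.

So sketch three essentially level bars at about 0.8, most likely with no significant difference. The individual points will be tightly packed at baseline, widest at onset (roughly 0.2–1.6) and intermediate in the late window (roughly 0.55–1.1). The signed population PSTH will hover around zero, while layers 2–5 show a late bar rising above the same 0.8 floor.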